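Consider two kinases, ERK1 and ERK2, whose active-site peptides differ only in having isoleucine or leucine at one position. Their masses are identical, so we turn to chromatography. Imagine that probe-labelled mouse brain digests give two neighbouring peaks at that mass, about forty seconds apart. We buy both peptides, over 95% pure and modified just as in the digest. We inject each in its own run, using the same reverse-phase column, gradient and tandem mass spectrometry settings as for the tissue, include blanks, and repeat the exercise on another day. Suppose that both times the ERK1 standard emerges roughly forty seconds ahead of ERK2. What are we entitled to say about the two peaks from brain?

Let's follow the peptides from the brain to the detector. Each kinase reacts with the probe, is digested, and yields a labelled peptide. Unlabelled protein, missed cleavages and material lost on surfaces all reduce the signal, but none turns isoleucine into leucine. Oxidation or deamidation changes the mass, so those products move out of the selected signal or can be recognised by their isotope pattern.

Could something else arrive at the same mass? One peptide might give two peaks, for instance through probe attachment at another residue, or an unrelated peptide might intrude. But both kinases are abundant in brain, and the probe favours a particular active-site position. An impostor would have to mimic the spacing of the authentic pair while one of the expected peptides went unseen. That is unlikely, and the fragment spectra you already collect can check the sequence and attachment site, although they will not ordinarily distinguish isoleucine from leucine.

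On the column, the tissue peptides travel with a complex digest, whereas each standard travels alone. Matrix and drift between injections can shift retention, but to reverse the assignment they would have to invert the order of two almost identical molecules. Matrix should move both much alike, and random drift is unlikely to reproduce the same forty-second gap on two days and also match the gap within the tissue run. The blanks address carryover, and impurities below 5% cannot account for a standard's main peak. The order also fits the tendency of isoleucine peptides to elute slightly before their leucine counterparts.

You are entitled to assign the earlier brain peak to ERK1 and the later one to ERK2, with good confidence, on the basis of mass and chromatographic agreement with authentic standards. Spiking the standards into the digest would add confirmation, but the assignment is reasonable without it. The peak areas report recovered, probe-labelled peptide, so they are not automatically measures of total kinase abundance.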